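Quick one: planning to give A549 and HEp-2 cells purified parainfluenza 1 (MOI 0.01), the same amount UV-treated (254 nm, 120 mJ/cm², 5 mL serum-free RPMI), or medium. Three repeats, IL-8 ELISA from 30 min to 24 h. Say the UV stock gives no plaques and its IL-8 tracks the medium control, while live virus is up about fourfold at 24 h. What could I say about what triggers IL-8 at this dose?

The comparison assumes that UV removes infectivity while leaving comparable particles. One possible extra difference is damage to the attachment protein, which could make the treated virus silent because it no longer binds. However, 254 nm light inactivates a roughly 15 kb RNA genome far more readily than an individual protein, and each virion carries many attachment proteins. At 120 mJ/cm², further attenuated by RPMI, some damage is plausible, but the near-total loss of binding needed to erase a response is unlikely. Comparing haemagglutination titres would provide optional confirmation.

The other difference is that only matched input is guaranteed. At MOI 0.01, about 1% of cells are initially infected, and live virus then makes far more RNA and protein than the inoculum supplied. That amplification is part of the effect being tested, although it means the result cannot exclude a response to much larger doses of inactive particles.

The supported conclusion is that, at this dose, IL-8 induction by 24 hours requires replication-competent virus, and the input particles or accompanying material alone are insufficient. The experiment does not distinguish viral transcription, genome replication or new protein as the trigger, nor whether infected cells or their neighbours release the IL-8.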